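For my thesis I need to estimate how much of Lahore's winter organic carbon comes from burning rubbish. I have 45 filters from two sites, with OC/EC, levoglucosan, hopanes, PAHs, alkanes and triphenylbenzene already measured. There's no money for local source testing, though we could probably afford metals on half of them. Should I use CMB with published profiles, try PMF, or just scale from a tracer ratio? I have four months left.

I'd use CMB with published profiles, with the tracer ratio as a check. Your compounds suit it, whereas 45 filters are too few for PMF to separate rubbish reliably, especially when winter inversions make everything rise and fall together.

Do the tracer estimate first, since it takes a day. Divide ambient triphenylbenzene by the triphenylbenzene/OC ratio in each mixed-waste profile you can find. Favour South Asian measurements, such as those from the NAMaSTE campaign in Nepal, and avoid pure plastic profiles, which would understate the rubbish OC.

Then run EPA CMB 8.2 with rubbish, biomass, diesel, petrol, coal, plant debris and natural gas. Gas is widely burned in Lahore and, though it adds little OC, can be rich in PAHs. Without it, the model may inflate rubbish to supply them, even with triphenylbenzene fitted. Fit EC, levoglucosan, hopanes, triphenylbenzene, the C28 to C33 alkanes and a few heavy PAHs, including picene if you have it. Aim for R² above 0.8, chi-square below 4 and calculated/measured ratios between 0.5 and 2, with triphenylbenzene near 1. Expect some unapportioned OC, partly secondary.

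Repeat with two or three rubbish and biomass profiles and report the range, because profile choice will probably be your largest uncertainty. Run once without gas too, to see how much it matters at your sites. Both methods rely on the same tracer, so agreement isn't independent confirmation.

I'd skip the metals, as antimony, the useful one, also comes from brakes and industry. Allow six weeks for modelling, and if the fits are still unstable, write up the tracer range, which is defensible for a thesis.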